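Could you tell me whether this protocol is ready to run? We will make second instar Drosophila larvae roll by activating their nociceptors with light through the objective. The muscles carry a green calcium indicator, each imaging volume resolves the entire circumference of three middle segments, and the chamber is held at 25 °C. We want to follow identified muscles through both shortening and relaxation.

Your stimulus arrives along the viewing axis, which matters if it orients the animal and the instrument then captures only part of the body. One portion of the movement can stay out of sight in trial after trial.

That happens when only the near half of a larva is imaged. Larvae roll toward nociceptive input, so about four rolls in five show the facing muscles contracting into the bend, probably because the closest nociceptors are activated most strongly. Relaxation mostly takes place in the unseen half.

You, however, resolve the whole circumference, so there is no unseen half. Whichever phase faces the objective, the other is recorded across the body in the same volume. Run the protocol with the nociceptor trigger as written, and track each muscle's length and fluorescence around the turn.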